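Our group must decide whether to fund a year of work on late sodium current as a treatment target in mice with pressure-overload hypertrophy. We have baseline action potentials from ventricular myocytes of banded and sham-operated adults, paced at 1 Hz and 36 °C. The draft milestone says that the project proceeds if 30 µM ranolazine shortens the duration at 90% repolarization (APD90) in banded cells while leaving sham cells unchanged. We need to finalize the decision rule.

A useful milestone must be one that a valid target can pass. To derive it, approximate a cell's response as

ΔAPD90 = −fT + U + D.

Here T is the time added by late sodium current, f is the fraction blocked, U is the drug's effect through other targets, and D is drift.

The draft first assumes that U is negligible. Yet 30 µM ranolazine tends to prolong mouse APD90 despite real block, implying that U exceeds fT. The mechanism is unknown, and the minimal role of IKr in mice offers no protection. The draft also assumes that T is zero in sham cells. Yet the more selective eleclazine shortens healthy cells too. Either assumption could cancel a sound project, so address each term in turn.

1. Reduce U by using 10 µM eleclazine as the deciding drug in both groups. This is the most important change.
2. Establish f at that concentration. Clamp from −120 to −20 mV for one second, once every ten seconds. Remove the background recorded with N-methyl-D-glucamine substituted for external sodium, then divide the 350–800 ms integral by capacitance. Its fractional fall gives f.
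3. Estimate D from vehicle recordings on the same schedule.
4. Calculate 100 × ΔAPD90/baseline APD90 for every cell and compare drug with vehicle, accounting for cells sharing a mouse. Track APD90 − APD25 as well, because the effect may lie mainly in late repolarization.
5. Proceed if eleclazine both inhibits the current and shortens banded cells beyond drift. Allow sham cells to shorten, even by a similar percentage. Judge whether disease increases the current from the predrug voltage-clamp measurements.

The expected drug responses are thinly documented, so size the experiment from a pilot in your model. Passing would justify further work, with benefit in intact hearts at natural rates still to be tested.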